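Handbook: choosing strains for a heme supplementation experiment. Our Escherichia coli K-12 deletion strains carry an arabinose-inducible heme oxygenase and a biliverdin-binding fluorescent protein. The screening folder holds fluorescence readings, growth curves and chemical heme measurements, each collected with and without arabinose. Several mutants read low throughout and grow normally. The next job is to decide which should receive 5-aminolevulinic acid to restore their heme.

Establish which mutants need restoring first. Every culture in the folder carried a gene for a heme-consuming enzyme.

1. Regrow the parent and each candidate with empty vector, uninduced sensor and induced sensor, matching medium, heme supply and harvest time. Empty vector is the essential addition, because promoters leak and a little oxygenase may affect each genotype differently, even with normal growth.
2. Measure heme per biomass chemically and calculate R = mutant/parent for each condition. Only the empty-vector R describes the deletion alone. An apparent deficit can become an excess.
3. Calculate log(R with sensor) − log(R with empty vector), with a confidence interval from biological replicates. A clear departure from zero shows dependence on the construct.
4. Confirm the empty-vector result by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter to remove existing protoporphyrin. Leave conflicting results unresolved.
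5. Supplement the mutants that remain low. The screen is still a useful shortlist, but nobody knows how often its direction reverses, so check each candidate.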